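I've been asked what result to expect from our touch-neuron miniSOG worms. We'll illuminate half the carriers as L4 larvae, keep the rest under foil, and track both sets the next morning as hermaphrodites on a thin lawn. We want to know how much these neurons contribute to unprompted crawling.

My whole forecast assumes that "switched off" means normal. If both arms share a defect, their difference conceals it. Malaria parasites with a drug-controlled transport protein can be deficient even before depletion, possibly because expression is never fully restored, and the protein then looks unimportant.

So I expect slowing if the foil group is healthy, but perhaps little difference otherwise, and I might wrongly dismiss the neurons.

MiniSOG in these cells can impair crawling without any light. The cause is unknown and other labs' experience is mixed, so I must measure our strain. I'll add background-matched noncarriers, lit and unlit, plus a mec-4 mutant. All will settle undisturbed on food for 30 minutes before a 15-minute recording. I'll trust a null only if both carrier groups match noncarriers while the mutant is slow.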